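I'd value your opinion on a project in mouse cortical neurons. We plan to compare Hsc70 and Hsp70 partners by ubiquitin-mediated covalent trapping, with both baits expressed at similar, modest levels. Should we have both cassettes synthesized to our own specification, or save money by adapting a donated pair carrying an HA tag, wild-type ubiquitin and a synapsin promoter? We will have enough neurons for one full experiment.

Overexpression artefacts are the standard objection, but your modest, matched levels make them a lesser concern.

The donated pair looks fair because both proteins get the same appendage. Yet an appendage that can trigger destruction needn't treat its bearers equally, because each brings it into different company. The assay may then rank them by how long their products last.

Hsc70 keeps company with the degradation machinery, so I'd expect any shortfall on its side. You could spend all your neurons and wrongly decide that Hsp70 does most of their chaperoning.

Order the new pair, and specify K48R ubiquitin in both. Human HSC70 can lose virtually its whole partner list with wild-type ubiquitin while HSP70 is spared, probably because lysine 48 chains route the conjugates to the proteasome. That isn't established in mouse neurons. Comparing both variants by blot, with and without brief proteasome inhibition, might reveal it, though this diagnostic is untested. Include ubiquitin-only and ΔGG controls in the order, the latter lacking the last two glycines, and verify in a spare culture that the active baits form ladders and ΔGG does not.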